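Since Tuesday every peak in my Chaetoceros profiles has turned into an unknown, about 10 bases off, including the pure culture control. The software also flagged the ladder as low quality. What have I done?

Probably nothing to your samples. The software has most likely mislabelled the ladder peaks, which shifts every size, including the control's. Your existing runs may only need reanalysis.

Open the ladder trace from a bad run beside one from before Tuesday, and check each label against the manufacturer's pattern.

- If the peaks look healthy but the labels are wrong, check that the selected size standard matches the tube, and that nobody changed the analysis method. Exclude the primer flare, correct the assignments and reanalyse.
- If ladder peaks are weak or missing, the software may have skipped one. Rerun with fresh ladder and formamide, typically 0.3 to 0.5 µL and 10 µL per well. Heat at 95 °C for three minutes and chill.
- If there are extra peaks beneath tall sample peaks, dye bleed-through is confusing the fit. Dilute the products tenfold and reinject.
- If peaks are broad or late, ask what happened to the instrument on Tuesday, and have the buffer and polymer replaced.

Reanalysing an old good file with today's settings is a quick check, since failure there points to software. If even fresh ladder alone runs badly, have the capillaries checked.

Don't move your bins or subtract 10 bases, because the error may vary with size. Once the ladder passes and the control returns to its usual position, you can trust the calls again.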